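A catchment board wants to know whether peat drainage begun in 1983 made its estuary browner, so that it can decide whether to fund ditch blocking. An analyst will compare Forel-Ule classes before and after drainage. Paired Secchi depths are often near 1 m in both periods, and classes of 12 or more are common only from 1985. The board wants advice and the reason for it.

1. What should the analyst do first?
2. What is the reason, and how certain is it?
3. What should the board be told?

1. Count annually how many turbid samples (Secchi depth 2 m or less) reach class 12, then seek equipment records for years with almost none.

2. Old records can lack classes 12-21 despite turbidity, so changed methods could mimic a drainage effect. Evidence is thin and the cause unknown: crews may have rarely used the upper, Ule, set, or the water was perhaps greener.

3. Unless records settle the sets used, browning is unresolved. Report Secchi depth for clarity alone, and don't base the funding on this colour comparison.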